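With purified human mitochondrial transcription machinery at the light-strand promoter (LSP), given a single nucleotide, the RNA trimer matching transcript positions +1 to +3 primes efficiently and specifically, even though its three bases are identical. It is the dinucleotide that slips, adding extra copies when given the repeated nucleotide. A trimer shifted to end on the first different base, at +4, primes poorly. Shortening or shifting the primer to avoid slippage therefore backfires under these conditions.

Given only the +4 nucleotide, the dinucleotide becomes that same shifted trimer, a dead end. This product likely forms because the dinucleotide misaligns on the template. However, withholding the other nucleotides may itself force the side products. Whether they arise or reduce full-length (run-off) RNA with all four present isn't established.

At LSP, use the 5′-phosphorylated +1 to +3 trimer. Use it at the first heavy-strand promoter (HSP1) too, since it gives run-off from both, although an advantage at HSP1 isn't established.

This is a workable recipe for measuring yield:

1. Combine 100 nM template, 10 µM trimer labeled with 5′ phosphorus-32, and all four nucleoside triphosphates at 500 µM. The buffer is 10 mM HEPES (pH 7.5), 100 mM NaCl, 10 mM MgCl₂, 1 mM TCEP and 0.1 µg/µL BSA.
2. Add the activator TFAM, then 1 µM initiation factor TFB2M, then 1 µM polymerase POLRMT. Titrate TFAM across reactions, since excess inhibits. On a template carrying both promoters, LSP peaks near 300 nM TFAM and HSP1 near 1 µM.
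3. Incubate at 32°C for 5–15 minutes, within the linear phase, then run a denaturing gel that retains unextended primer.
4. Calculate run-off concentration as total primer concentration × run-off counts ÷ total lane counts. This counts only primed RNA.

Keep your usual method for TFAM binding assays or elongation on preassembled RNA:DNA scaffolds, since neither involves initiation.

A general +1 to +3 rule isn't established. At the second heavy-strand promoter (HSP2), at other promoters starting with a repeated base, or with another polymerase, compare primers first. Run equal amounts of the three corresponding labeled primers in separate reactions with all four nucleotides for 10 minutes. Omit TFAM at HSP2, where it inhibits.

If none gives run-off, check the start site and run an unprimed control with a labeled nucleotide. Otherwise, compare yields at the expected length, which is one base shorter for the shifted trimer. If yields are similar, any primer will do. If they differ, use the one giving the most correctly sized run-off.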